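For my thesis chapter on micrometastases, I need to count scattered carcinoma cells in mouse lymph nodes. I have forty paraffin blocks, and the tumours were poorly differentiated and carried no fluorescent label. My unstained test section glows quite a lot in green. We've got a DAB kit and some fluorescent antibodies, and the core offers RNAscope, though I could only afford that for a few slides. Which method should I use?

Use DAB immunohistochemistry for pan-keratin. It avoids the green autofluorescence, is affordable for forty blocks, and lets you check each cell's morphology.

First stain the primary tumour, because poorly differentiated carcinomas can lose keratin. Include a tumour-free node and a no-primary control.

- Cut 4 µm sections at consistent intervals, say every 100 to 200 µm through each node, and keep adjacent spares.
- Retrieve for 20 minutes in hot pH 9 Tris-EDTA, and quench with 3% hydrogen peroxide for 10 minutes.
- Use a rabbit pan-keratin validated on mouse tissue, with an anti-rabbit HRP polymer and light haematoxylin. Check your kit, since anti-mouse reagents will stain the node's own immunoglobulin and plasma cells.
- Count blind, recording single cells and clusters separately per section area. QuPath is free and handles this well.

Some nodal reticular cells express keratins 8 and 18, so require tumour-like nuclei and ignore thin, branching cells. If brown macrophage pigment confuses things, switch to a red chromogen.

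If the primary stains weakly, try a marker specific to your model, such as a driver protein or, for xenografts, human-specific Ku80. Far-red fluorescence is worthwhile if you need two markers on one cell. I'd save RNAscope for confirming a few ambiguous nodes, or for when no antibody works.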